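In single-molecule FRET of the human protein POT1 bound to a four-repeat telomeric DNA overhang, moving the acceptor dye from the overhang–duplex junction to 4.5 base pairs inside the duplex roughly doubles the largest upward signal swings. FRET rises as the acceptor nears a donor dye, here at the overhang's tip. A junction label detects the motion but gives a smaller signal. Pooling molecules is more misleading: even with the better placement, the histogram shows a stable low peak, suggesting a static, extended overhang, while over half the molecules fluctuate.

The fluctuations occur while POT1 stays bound. They are probably larger at the inner position because the tip loops back closest to that spot, although differences in dye orientation or surroundings could also explain this.

Start with the construct you already have.

1. Wash out free protein and inspect a few hundred individual traces. Frames of 100 ms resolve POT1's spikes, which typically last under a second. Look for donor and acceptor intensities changing in opposite directions.

2. If traces fluctuate, confirm that the protein remains bound. Workable controls are comparison with bare DNA, a titration with free protein present (1–50 nM for POT1), and a 30-minute challenge with ten-fold excess competitor DNA. If the fluctuations are independent of concentration and the bound signal persists, the complex is mobile. Otherwise, they may reflect binding and unbinding.

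3. To get larger swings with POT1 on four repeats, keep the donor at the tip and put the acceptor 4.5 base pairs inside the duplex. Going to 7.5 base pairs gives no wider range than the junction. Measure the bound baseline for each construct, because it shifts with placement. Before turning FRET into distances or locations, check for dye effects by swapping dyes or measuring fluorescence anisotropy.

4. If traces are quiet, first try one acceptor four to five base pairs inside, although it isn't established that relocation can expose motion a junction label misses entirely. If swings appear, use that construct and apply the same controls. Otherwise, report that no motion was detected with those labels at your time resolution.

POT1 with its partner TPP1 also shows large swings at the inner position, versus small ones with different labeling in separate experiments, so start with the inner position. On six- and eight-repeat overhangs, POT1 alone gives reduced swings even there. The best placement isn't established for these or other protein-bound tails, so read individual traces and compare positions when the extent of motion matters.

Keep a single label pair if you need only the distance between those sites, binding measured from a clear signal shift, or confirmation of motion that your traces already show.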